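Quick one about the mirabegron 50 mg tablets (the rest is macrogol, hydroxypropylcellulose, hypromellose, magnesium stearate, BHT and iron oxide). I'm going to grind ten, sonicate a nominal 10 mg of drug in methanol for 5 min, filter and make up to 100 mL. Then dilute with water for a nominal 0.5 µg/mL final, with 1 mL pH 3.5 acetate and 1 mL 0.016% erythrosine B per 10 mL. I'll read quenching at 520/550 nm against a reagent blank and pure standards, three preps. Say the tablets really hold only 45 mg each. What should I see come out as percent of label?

At pH 3.5, mirabegron's protonated amine pairs with anionic erythrosine B, and the fluorescence lost relative to the blank tracks the drug concentration. For an excipient to bias that, it would have to reach the final flask and either bind an appreciable amount of dye or compete for the drug.

There is little here that could. Iron oxide and most of the magnesium stearate stay on the filter, while macrogol, the celluloses and BHT are uncharged and have no amine to pair with. Neutral polymers can shift dye fluorescence when concentrated, but you dilute the extract 200-fold. Assuming a tablet weighs roughly 250 mg, even complete extraction would leave only about 2 µg/mL of total excipients against 16 µg/mL of dye, too little to matter. The methanol falls to just 0.5%.

You should therefore see about 90% of label. Your nominal 10 mg portion holds 9 mg, so the final solution reads 0.45 µg/mL, corresponding to 45 mg per tablet, with the three preps probably scattering by a percent or two.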